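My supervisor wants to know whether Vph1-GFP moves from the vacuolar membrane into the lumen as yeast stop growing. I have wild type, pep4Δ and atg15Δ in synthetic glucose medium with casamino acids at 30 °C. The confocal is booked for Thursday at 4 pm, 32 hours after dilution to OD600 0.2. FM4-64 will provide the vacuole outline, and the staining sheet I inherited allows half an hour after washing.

That sheet assumes log phase. If my growth curves confirm early stationary phase at 32 hours, wild type will need about 3 hours to deliver the dye. Both mutants will be slower, and their leftover puncta could pass for vacuole fragments.

So I need a pilot for each strain first. I will pulse with 2 µM dye for 5 minutes and look after 3, 4 and 5 hours, scoring clear rims versus surface or punctate signal against transmitted light. Each strain gets its shortest reliable chase. Pulse, washes and chase will all use that culture's cell-free spent medium, since fresh medium can inhibit the very internalization I am measuring.

Then I count backwards from 4 pm. Wild type starts its chase at 1 pm. A mutant needing 5 hours would start at 11 am, alongside a second wild-type sample as a control.

The evidence for these timings is only qualitative, and the mutants may never label cleanly. In that case I will outline their vacuoles by transmitted light and report how many cells were incompletely labelled.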